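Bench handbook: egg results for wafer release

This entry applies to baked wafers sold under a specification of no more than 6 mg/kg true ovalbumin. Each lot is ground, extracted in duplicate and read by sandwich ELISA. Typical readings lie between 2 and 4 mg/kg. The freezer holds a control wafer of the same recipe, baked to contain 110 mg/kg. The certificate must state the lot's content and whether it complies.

1. Do not correct with the freezer control. Trace recovery can be about half its value, so failing lots could pass despite matching duplicates.
2. Prepare wafers at 0, 3, 6, 12 and 30 mg/kg finished weight, adding egg before baking so that it undergoes the same processing.
3. Extract these repeatedly with each lot, because the size of the decline is poorly established.
4. Interpolate content between the neighbouring references, since one factor may not fit.
5. Release only lots reading below an independent 6 mg/kg wafer by more than the uncertainty, to allow for error.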